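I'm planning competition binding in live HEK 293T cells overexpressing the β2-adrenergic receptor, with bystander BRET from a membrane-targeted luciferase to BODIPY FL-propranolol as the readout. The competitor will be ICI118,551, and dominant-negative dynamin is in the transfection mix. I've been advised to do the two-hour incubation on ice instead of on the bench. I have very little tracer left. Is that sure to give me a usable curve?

For your combination of cells, receptor and ligands, ice is an established fix, and you can rely on it without spending tracer on a temperature comparison.

After two hours at room temperature, low concentrations of ICI118,551 push the signal above the tracer-only level, even with dominant-negative dynamin. Competition can only reduce tracer binding, so a one-site model cannot describe those data. Incubating on ice restores a regular curve. The cause of the rise is unsettled, but the fix does not depend on knowing it.

Expect an IC50 near 10 nM. That value belongs to your assay conditions, since cold changes affinity and binding rates.

Wash the cells into modified Krebs–Ringer medium at pH 7.4. Add 300 nM tracer and your dilution series, keeping some wells with tracer alone and some without tracer. Hold the plate on ice for the full two hours, add 5 μM native coelenterazine, and read the 530/480 ratio at 27 °C. Subtract the tracer-free ratio, scale the tracer-only change to 100%, and fit one site.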